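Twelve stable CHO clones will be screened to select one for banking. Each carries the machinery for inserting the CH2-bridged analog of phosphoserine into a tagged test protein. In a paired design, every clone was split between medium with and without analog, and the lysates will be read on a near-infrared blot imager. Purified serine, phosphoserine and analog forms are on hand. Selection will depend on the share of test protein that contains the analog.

A hurried screen using Phos-tag conditions tuned for phosphoserine could reject good clones. Contrary to pKa expectations, analog-bearing protein can lie far above both other forms and fade into a smear while they separate. We will therefore fix the earliest stopping time that cleanly isolates the analog standard, leaving serine and phosphoserine together. Every gel will carry all three standards, because the shift is poorly characterized across systems. We will image untrimmed blots and rank clones by high / (high + low) signal, counting only a high band that matches the standard and requires analog feeding.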